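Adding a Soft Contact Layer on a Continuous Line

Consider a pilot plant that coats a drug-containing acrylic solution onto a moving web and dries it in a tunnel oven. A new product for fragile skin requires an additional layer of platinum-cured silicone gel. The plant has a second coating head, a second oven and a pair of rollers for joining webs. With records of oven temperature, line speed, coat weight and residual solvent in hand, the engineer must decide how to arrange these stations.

The second head should deposit uncured silicone onto the dried acrylic, ahead of the second oven. Curing it on a separate web seems safer for drug and catalyst, but the resulting laminate can part during removal and leave gel on the wearer. Liquid silicone is thought to bond better because it wets the acrylic before setting.

Two controls chiefly protect the cure. The matrix must leave the first oven uniform and with under 1% solvent, and the silicone must be thick enough. About 15–20 mg/cm² is a sensible target, whereas 10 mg/cm² is unreliable. Feed an air-free 1:1 mixture onto the cooled web within its pot life, and apply the liner after curing.

Residence time equals heated length divided by web speed. A starting cure of 10 minutes at 100 °C therefore limits a 5 m oven to 0.5 m/min, and drying may demand a slower pass.

Experience covers few materials, so check each formulation for peel residue, drug content and release. Volatile, heat-sensitive or catalyst-poisoning drugs require their own trials.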